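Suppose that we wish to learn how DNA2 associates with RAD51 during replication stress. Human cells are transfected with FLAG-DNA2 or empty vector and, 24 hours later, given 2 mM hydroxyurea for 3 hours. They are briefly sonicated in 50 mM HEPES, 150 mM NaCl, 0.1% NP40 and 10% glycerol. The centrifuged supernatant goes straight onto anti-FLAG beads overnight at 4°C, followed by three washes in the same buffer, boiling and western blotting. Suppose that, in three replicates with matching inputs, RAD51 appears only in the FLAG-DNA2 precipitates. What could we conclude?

The obvious reading is that DNA2 and RAD51 form a protein complex. The result is reproducible, the inputs match, and the empty vector shows that RAD51 does not simply stick to the beads or antibody.

However, both proteins bind DNA, and hydroxyurea produces stalled forks with single-stranded stretches on which both can gather. Brief sonication leaves fragments of roughly hundreds to thousands of base pairs, which stay in the supernatant and can carry many proteins. Nothing here digests them, and the washes are mild. FLAG-DNA2 could therefore bring down RAD51 without ever touching it. The empty vector would still be blank, because those beads have no bait to capture the DNA.

We should split the lysate, treat half with Benzonase and magnesium, and confirm digestion before precipitating. Persistent RAD51 would support a protein-mediated association, while its loss would point to dependence on nucleic acid. Direct binding would need testing with purified proteins.

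For now, we can conclude that RAD51 co-precipitates with FLAG-DNA2, but we cannot tell whether protein contacts or DNA hold them together.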